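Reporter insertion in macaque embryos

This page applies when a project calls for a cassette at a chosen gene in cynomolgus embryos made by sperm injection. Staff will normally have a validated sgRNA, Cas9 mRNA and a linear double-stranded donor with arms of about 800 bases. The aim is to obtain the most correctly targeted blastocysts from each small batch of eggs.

Mouse-trained staff usually wait for cleavage, but doing so here costs knock-ins. Yield falls steeply at two cells and further at four, despite the approach of genome activation.

1. Inspect embryos from about six hours after sperm injection, and inject 1–3 pl once two pronuclei show. Catching the zygote stage matters most.
2. Use 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor, so that the template is present when cutting begins.
3. Supplement this with 100 ng/µl CasRx mRNA and three or four POLQ guides at 50 ng/µl each. Transient knockdown leaves more breaks available for homology-directed repair.
4. Reserve part of every batch for control guides over three or more rounds, because batches vary. Run quantitative RT-PCR to establish that POLQ fell.
5. Report positive blastocysts per injected embryo to expose toxicity, and sequence both junctions to verify targeting.
6. Change stage only if a later one outperforms simultaneous zygote controls. The default has a slim evidence base, which in monkeys ends at cultured embryos, and the knockdown's genomic safety remains uncertain.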